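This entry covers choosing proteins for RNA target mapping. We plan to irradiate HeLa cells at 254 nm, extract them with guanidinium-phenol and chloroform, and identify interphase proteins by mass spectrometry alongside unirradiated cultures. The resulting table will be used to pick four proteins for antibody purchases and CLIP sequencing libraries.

1. Use UV enrichment only to shortlist, because some protein rises with irradiation while carrying no detectable RNA.
2. Precipitate the complexes with lithium chloride in isopropanol, which recovers less free protein than methanol.
3. Incubate equal aliquots with and without RNase for two hours at 37 °C. Immunoblot beside input and unirradiated material. Removing attached RNA returns a binder to its normal mass.
4. Advance proteins whose normal-mass band clearly strengthens with digestion, only after UV.
5. Gels can miss binders, so send the remainder for an independent in-cell assay before funding their libraries.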